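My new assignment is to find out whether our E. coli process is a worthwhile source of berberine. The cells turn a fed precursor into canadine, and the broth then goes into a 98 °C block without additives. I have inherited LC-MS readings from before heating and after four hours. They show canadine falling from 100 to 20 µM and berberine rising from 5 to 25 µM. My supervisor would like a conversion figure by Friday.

I cannot judge the process from this endpoint. Net yield, (P − P0)/S0, is (25 − 5)/100, or 20%, and another 60 µM has left the canadine peak without appearing as berberine. Canadine disappears at the first step of a four-electron oxidation, so that material may simply be partway there. In yeast broth, a day and a half of heating can give about four times the early product. Whether bacterial broth behaves similarly is something I must test.

I will measure fresh starting values for canadine (S0) and berberine (P0), then heat replicate capped tubes with matching air space for 4, 12, 24, 36 and 48 hours. My standards must reach S0 + P0, about 105 µM. If berberine later gains more than canadine loses, that will support a store of intermediates.

The figure I hand over will be the net yield once berberine holds steady, within replicate error, across many hours. If it is still climbing at 48 hours, I will keep heating and label the current value a lower bound.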